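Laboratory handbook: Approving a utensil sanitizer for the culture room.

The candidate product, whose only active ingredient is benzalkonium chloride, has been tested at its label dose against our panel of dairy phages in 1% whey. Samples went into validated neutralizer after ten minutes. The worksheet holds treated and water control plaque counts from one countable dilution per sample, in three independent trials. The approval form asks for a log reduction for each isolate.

1. Read the active ingredient, because it determines whether plaque loss can be taken at face value. Polymeric biguanide (PHMB) can clump infectious phages and exaggerate kill, so it calls for comparisons across times and dilutions. This product contains only benzalkonium chloride, which gives consistent inactivation curves. The ordinary calculation is adequate, and the existing plates are enough.

2. Convert each count to plaque-forming units per mL. Multiply the plaques by the dilution factor into neutralizer, then divide by the product of the mL plated and the dilution, such as 10⁻². Leaving out the neutralizer factor would understate the titer.

3. Calculate log₁₀(control titer ÷ treated titer) within each trial. Using the matching water control accounts for losses caused by handling.

4. Enter the mean and spread of the three values for each isolate. Keep the isolates separate, since even related phages can differ in tolerance by several logs.

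5. Approve the product for the tested dose and time if every isolate meets the usual four-log requirement, because it has to control the most tolerant one.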